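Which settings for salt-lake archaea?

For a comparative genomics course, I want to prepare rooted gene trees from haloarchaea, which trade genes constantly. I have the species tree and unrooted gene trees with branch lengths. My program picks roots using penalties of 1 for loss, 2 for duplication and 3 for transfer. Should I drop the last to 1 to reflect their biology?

That shortcut would probably leave your roots further from the truth. In simulated prokaryotic families, parsimonious reconciliation roots more accurately when transfer costs more, even where transfer is very common. Whenever you root this way, use loss/duplication/transfer costs of 1/2/5.

This is only a partial fix, because heavy transfer still pushes roots toward the tips. For heavy transfer, or moderate transfer with trees built from sequences, use minimal ancestor deviation (MAD), which finds the most clocklike root from branch lengths. Given how freely your archaea trade genes, go with MAD.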